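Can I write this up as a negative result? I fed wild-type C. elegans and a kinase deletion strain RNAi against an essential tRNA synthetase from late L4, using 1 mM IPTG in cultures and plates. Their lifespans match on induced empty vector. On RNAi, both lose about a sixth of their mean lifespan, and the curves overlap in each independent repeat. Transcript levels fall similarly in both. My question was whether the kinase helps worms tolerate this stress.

Yes, report that you detected no added sensitivity under these conditions, and keep your induction as it is.

Overlapping curves become suspect when silencing an essential gene is so damaging that wild type itself dies very early, losing something like two fifths of its lifespan or more. A protective pathway probably cannot offset that much harm, so animals with and without it die together. The remedy then is less IPTG.

Your wild type loses only about a sixth. That is a clear but moderate stress, with plenty of room for a vulnerable strain to do worse. Clones differ in potency, and yours evidently gives a suitable challenge at 1 mM.

Finish with the ordinary analysis. Compare the treated strains by log-rank test, stratified by repeat. For each strain, divide mean lifespan on RNAi by mean lifespan on vector and subtract from one. Give the difference between those losses with a confidence interval, so readers can see how large an effect remains possible. Include the transcript measurements, and limit the claim to this target and treatment.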